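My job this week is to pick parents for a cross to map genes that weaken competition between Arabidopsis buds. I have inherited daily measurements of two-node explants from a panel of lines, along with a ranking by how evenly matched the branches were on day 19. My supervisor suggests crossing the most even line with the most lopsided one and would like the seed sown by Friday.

What would I actually be mapping? If the even line's leading branch stops and its suppressed bud then catches up, I could spend a year chasing growth arrest in a parent whose buds compete strongly. The day-19 ranking can't exclude that.

Before sowing, I'll plot each explant's two lengths against each other, day by day, and tally the shapes per line. Tracks that follow an axis before turning toward the diagonal reveal buds taking turns. My weak-competition parent must have mostly diagonal tracks, showing that its branches elongated together.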